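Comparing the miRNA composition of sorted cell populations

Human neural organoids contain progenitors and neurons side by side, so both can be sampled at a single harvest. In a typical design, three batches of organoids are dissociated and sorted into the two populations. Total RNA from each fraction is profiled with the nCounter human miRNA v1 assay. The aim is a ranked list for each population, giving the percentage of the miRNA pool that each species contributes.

Plan a miR-124 qPCR assay from the start. The v1 panel can miss this miRNA even when it dominates a neuronal sample, and validating only high counts will never expose the gap. Omitting a species with share f inflates all other shares by 1/(1 − f), so losing half the pool doubles them. Because the loss can differ between populations, it also distorts their comparison.

1. List the miRNAs expected in each population, and reserve RNA from every fraction.
2. Check your list against the probe list and unfiltered counts. Select expected species that are absent or near background for qPCR.
3. Add at least two anchors, which are miRNAs quantifiable on both platforms, and a few other detected species. Anchors may vary between populations but must be well above background wherever used.
4. Normalize counts to the positive controls and run qPCR on the same RNA. Confirm that fold changes of detected species agree, using ΔΔCq with a reference such as 5S rRNA.
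5. For every sample and each anchor, calculate estimated target counts = anchor counts × 2^(Cq of anchor − Cq of target). Average the anchors' estimates.
6. Replace the failed reading with this average, and recompute totals, shares and ranks. Label the value as qPCR-derived in every figure.

The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes. Matching fold changes do not establish all three. Report the spread between anchors and check the ranking with each alone. If exact percentages matter, calibrate the target and anchors with synthetic RNA standards.

Evidence for the miR-124 gap is limited to this kit version and is thin, and the cause is unknown. Running synthetic miR-124 on the panel tests it directly. Keep the original reading if the panel tracks the target properly or qPCR confirms that it is scarce.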